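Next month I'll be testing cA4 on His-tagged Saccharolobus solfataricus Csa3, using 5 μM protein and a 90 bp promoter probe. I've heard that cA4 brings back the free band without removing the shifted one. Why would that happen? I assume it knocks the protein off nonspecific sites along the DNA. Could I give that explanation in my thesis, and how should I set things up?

You can offer it as a possibility. What is established is that micromolar Csa3 precipitates with promoter and unrelated DNA alike, and that cA4 binding prevents visible precipitation. That probably accounts for the returning probe. Weaker nonspecific contacts could be why the mixture stays soluble, but this has not been shown. Promoter affinity in cleared solution barely moves, with a roughly twofold weakening still possible.

Plan for precipitate. Put a 90 bp unrelated fragment beside your promoter at equal input, each with and without cA4. Quantify free DNA, complex, wells and smear against the DNA-only total, and record the remainder as missing. The free band alone cannot tell you where its DNA came from.

For affinity, spin for 5 minutes at 6000 rpm, determine how much protein and DNA remain, and use thermophoresis on the supernatant. Compare both DNAs without ligand, with excess cA4 and with a nonbinding analogue. Write that cA4 weakens binding only for a DNA whose Kd rises beyond replicate error and the analogue's effect, and present the solubility change as a real effect either way.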